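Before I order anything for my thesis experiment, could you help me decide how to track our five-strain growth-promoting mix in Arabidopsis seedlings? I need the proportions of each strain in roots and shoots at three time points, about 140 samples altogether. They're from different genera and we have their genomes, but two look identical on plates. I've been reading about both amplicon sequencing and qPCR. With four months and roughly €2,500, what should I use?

I'd use strain-specific qPCR. With five known genomes, it gives you both proportions and bacterial load, and avoids the plant reads and copy number bias of 16S.

1. Design two primer pairs per strain against unique single-copy genes, aiming for 80 to 150 bp products and annealing at 60°C. Screen them against the other genomes and Arabidopsis.
2. Test them on each strain and uninoculated plants. Keep pairs with one melt peak, no cross-reaction and 90 to 110% efficiency in plant DNA. Allow a month for this.
3. Pool five to ten seedlings per sample, rinse consistently, separate and weigh roots and shoots, then bead beat. Pilot early shoots, where numbers will probably be lowest.
4. Run duplicate 10 µl SYBR reactions for each strain and one plant reference gene, with genomic DNA standards and no-template controls. Divide each strain's copies by the five-strain total for proportions.

That's about 2,100 reactions including controls. Budget roughly €900 for master mix and plates, €650 for extractions and €150 for primers, but get local quotes.

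Amplicon sequencing with 799F and 1193R is better if qPCR machine time is scarce or you can join a cheap shared run, provided you include a known mix to measure bias. Plant carryover varies, so gel purify the bacterial band and sequence a pilot, adding organelle blocking oligos and retesting only if plant reads stay high.

Whichever you choose, freeze some starting inoculum, because equal optical densities rarely mean equal cell numbers.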